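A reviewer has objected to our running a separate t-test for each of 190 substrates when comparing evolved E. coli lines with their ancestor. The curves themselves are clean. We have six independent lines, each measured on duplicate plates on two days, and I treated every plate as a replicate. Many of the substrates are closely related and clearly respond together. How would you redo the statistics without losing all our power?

Make the evolved line your unit of replication, then recover power by sharing information across substrates. Treating plates as replicates is the bigger problem, because you have six independent lines, not 24.

Choose one response, such as background-corrected area under the curve. Average duplicate plates, subtract the ancestor from the same day, and average the days, giving six differences per substrate. Test these with moderated t-tests in limma, which borrows variance information across substrates, and apply Benjamini-Hochberg correction at 5%. All six differences share the ancestor's measurement error, so confirm hits with a mixed model containing ancestry and day as fixed effects, and evolved line, culture and plate as random effects where estimable. If ancestor replication is thin, extra independent ancestor cultures are your most useful addition.

For the main analysis, group substrates into perhaps 10 to 15 families by chemistry or pathway, without reference to the observed differences. Test each family's mean score in that mixed model and correct across families. This reduces both noise and the number of tests, leaving individual substrates as secondary results. Drop substrates that no strain uses, applying a filter blind to ancestry.

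Avoid relying on sign-flip permutations, since six lines cannot give a two-sided p below 0.031. Report effect sizes with confidence intervals and a heatmap of all six lines, which will reveal changes confined to one lineage.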